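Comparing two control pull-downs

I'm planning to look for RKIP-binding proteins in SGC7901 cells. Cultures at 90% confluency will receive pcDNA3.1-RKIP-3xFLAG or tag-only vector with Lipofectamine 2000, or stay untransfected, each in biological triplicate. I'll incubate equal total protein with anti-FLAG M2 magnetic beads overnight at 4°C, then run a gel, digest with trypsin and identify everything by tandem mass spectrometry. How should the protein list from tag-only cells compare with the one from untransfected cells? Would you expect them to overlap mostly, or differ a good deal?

They should mostly overlap. Neither control contains tagged RKIP, so both lists will consist of proteins from the same cell line that bind the beads or the M2 antibody. Expect actin, tubulin, heat shock proteins, ribosomal proteins, elongation factors and RNA-binding proteins, along with familiar M2 binders such as PRMT5 and keratins from handling.

The tag-only vector adds little. If expressed, 3xFLAG is a peptide of roughly 3 kDa that is unlikely to accumulate much or recruit many proteins. Fusing it to RKIP could change how much bait you get, but that only concerns the RKIP sample and cannot affect this comparison.

Lipofection may raise a few stress-related proteins, and faint identifications will come and go because the mass spectrometer samples weak peptides inconsistently. The strong, reproducible hits should be shared, with the two controls differing only about as much as replicates do, or slightly more. Use tag-only cells as your main comparator for RKIP enrichment, since they also went through transfection.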